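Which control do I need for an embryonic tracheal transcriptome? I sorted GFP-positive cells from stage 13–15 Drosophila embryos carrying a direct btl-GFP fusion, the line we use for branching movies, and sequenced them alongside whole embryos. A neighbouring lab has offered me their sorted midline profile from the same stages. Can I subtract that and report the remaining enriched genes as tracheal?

**Best answer:** No, because btl reporters can also label amnioserosa, lateral ectoderm and endoderm, all of which survive a midline subtraction. In movies you pick out tubes by shape, but the sorter takes every bright cell. Expect trachealess enrichment of only around twofold, although evidence across constructs is thin. Check yours by imaging whole embryos at high gain and running qPCR for each glowing tissue. If those markers rise as much as tracheal ones, validate another enhancer or two labels overlapping only in trachea. Meanwhile, call your cells reporter-positive and confirm candidates by staining.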